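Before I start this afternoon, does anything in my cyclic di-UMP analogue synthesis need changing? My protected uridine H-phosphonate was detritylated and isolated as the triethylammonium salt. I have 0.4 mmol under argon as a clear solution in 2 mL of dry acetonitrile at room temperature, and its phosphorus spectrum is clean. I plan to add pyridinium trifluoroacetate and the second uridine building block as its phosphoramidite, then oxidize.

Your plan is reasonable as it stands. Isolated triethylammonium H-phosphonates cause trouble when they barely dissolve in acetonitrile. Changing activators then achieves little, and treatment with dichloroacetic acid and pyridine is worthwhile even with no trityl group present. Yours is already a clear solution at 0.2 M, twice the coupling concentration, so that obstacle is absent.

Go ahead with your normal charge of pyridinium trifluoroacetate. You do need it, because your solution contains no pyridinium salt carried over from an earlier step. Add 0.52 mmol of phosphoramidite, which is 1.3 equivalents, in 2 mL of dry acetonitrile. That brings the H-phosphonate to about 0.1 M. Keep the mixture under argon and stir for about 10 minutes.

Solubility alone does not guarantee conversion, so try a small portion first if this pairing is new to you. Take the routine phosphorus spectrum, looking for the phosphite triester around 140 ppm alongside the H-phosphonate at roughly 0–6 ppm. Then add tert-butyl hydroperoxide, 1.2 mmol for the whole batch, leave it for 30 minutes, and proceed to your usual quench, detritylation and ring closure.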